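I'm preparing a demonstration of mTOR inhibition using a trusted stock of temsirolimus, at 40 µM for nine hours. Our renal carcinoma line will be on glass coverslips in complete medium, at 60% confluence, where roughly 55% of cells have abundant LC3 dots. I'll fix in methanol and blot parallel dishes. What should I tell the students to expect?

**Best answer:** Your endpoint is a snapshot of something continually made and removed. Its level depends on both processes, so an effective treatment can move it the "wrong" way.

Immunologists meet this with a drug that stops cells shedding a surface receptor. It preserves the receptor in mouse blood, yet cells inside tumours can carry less, probably because synthesis and internalisation change there too.

Your dots are autophagosomes, which autophagy both builds and destroys. With so many present at rest, your line probably has high basal flux. If disposal accelerates more than construction, students awaiting extra dots will decide that the drug has failed.

Tell them that fewer puncta and a weaker LC3-II band are likely. Active temsirolimus can produce both within hours in high-flux renal cells, through faster clearance. The evidence comes from one line, so rehearse before deciding what counts as success. Use vehicle, drug, 40 µM chloroquine, and drug with chloroquine. Score at least 200 cells each for the percentage with over 20 puncta. Drug alone should abolish phospho-S6, and chloroquine alone should accumulate LC3. Attribute any fall to clearance only if chloroquine prevents it.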